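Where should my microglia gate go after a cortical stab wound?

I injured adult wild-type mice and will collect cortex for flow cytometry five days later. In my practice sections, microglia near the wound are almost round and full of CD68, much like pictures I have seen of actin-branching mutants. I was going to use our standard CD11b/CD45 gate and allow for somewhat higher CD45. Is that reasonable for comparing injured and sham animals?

Draw your usual CD11b-positive gate with room for intermediate CD45, which often rises after injury. Reactive microglia can stay CD45-low and split by CD11b when they have lacked Arp2/3 since development, but your wild-type animals developed with it intact. Your plan is therefore appropriate.

Select live singlets, exclude CD3, CD19, Ly6C and Ly6G, and compare each animal's marker medians between injured and sham groups. Report CD45-high cells separately, remembering that recruited macrophages can overlap with reactive microglia near a wound.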